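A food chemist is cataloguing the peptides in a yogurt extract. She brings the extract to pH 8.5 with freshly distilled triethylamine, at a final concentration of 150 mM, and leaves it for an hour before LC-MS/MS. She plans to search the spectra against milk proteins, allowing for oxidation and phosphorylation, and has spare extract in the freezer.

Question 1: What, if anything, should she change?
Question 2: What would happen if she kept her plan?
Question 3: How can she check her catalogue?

Answer 1: She should add +26.016 Da as a variable N-terminal modification and pretreat the base for future samples. To do that, she mixes n-propylamine into the triethylamine solution at 7–9 mol% of the triethylamine and waits 20 minutes at room temperature before adding extract.

Answer 2: She could miss some signals or assign them to the wrong peptides. Even distilled triethylamine can carry acetaldehyde, which condenses with peptide N-termini to form Schiff bases. One peptide may then appear twice, with doubly charged peaks 13.008 apart in m/z. Her planned search cannot correctly match the heavier form. Yields at millimolar amine concentrations are not established and may be small, so she needs to measure her own.

Answer 3: She should run spare extract without triethylamine, with untreated base and with pretreated base. An adduct should appear only with untreated base, and its b ions should shift while its y ions stay unchanged. Adding acetaldehyde to a fourth portion gives her a positive control.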